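A few peaks huddled in the middle of a nuclear magnetic resonance spectrum usually suggest an unfolded protein. But a folded protein can look the same when its molecules clump. The large particles tumble slowly, and signals from their rigid cores fade away. Dilution and mild detergent can bring them back.

Cell biologists meet a related surprise. An ethanol extract of a plant can make intestinal cells leak at low doses yet seem gentle at high ones, possibly because the damaging constituents fall out of solution. In each case, concentrated material is present without making itself fully felt.

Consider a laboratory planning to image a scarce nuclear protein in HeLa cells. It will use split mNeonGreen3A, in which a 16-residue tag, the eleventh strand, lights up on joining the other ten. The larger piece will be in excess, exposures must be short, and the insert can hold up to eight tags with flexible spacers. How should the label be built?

Any such chain concentrates its links, and links with water-repelling surfaces are liable to gather together. Tags hidden in a cluster would be like the protein missing from the spectrum, or the extract that seems to have lost its bite. Indeed, four native copies of this strand give only about 1.3 times the light of one, probably through self-association. Straight repetition could leave the target invisible.

Diluting the sample won't loosen a crowd that is chemically joined, so the cure lies in the tag's design. Its last three residues, an aspartate and two methionines, matter little to the fold, and the methionines are predicted to join the sticky cluster. Remove all three from every repeat. Make versions with one or two added terminal aspartates, with or without the more polar tyrosine at position 12. Fuse each array to a folded protein such as histone H2B and measure it beside the native array, using a co-expressed reference. Select on the brightness of the whole array, since a fine single tag can make a poor repeat.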